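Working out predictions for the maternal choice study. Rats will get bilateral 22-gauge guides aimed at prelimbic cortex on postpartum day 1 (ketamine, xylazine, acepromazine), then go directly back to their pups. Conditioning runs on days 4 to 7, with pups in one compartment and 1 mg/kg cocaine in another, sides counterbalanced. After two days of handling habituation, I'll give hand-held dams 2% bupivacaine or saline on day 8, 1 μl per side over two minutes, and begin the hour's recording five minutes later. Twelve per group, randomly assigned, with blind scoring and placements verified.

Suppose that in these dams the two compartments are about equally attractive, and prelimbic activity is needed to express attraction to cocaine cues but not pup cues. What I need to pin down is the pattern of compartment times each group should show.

Because the compartments compete for the same hour, each dam's times reflect their relative pull. Saline leaves two similar attractions in place. Under your assumption, prelimbic block removes the cocaine attraction and spares the pup attraction, so time should move towards the pup side even without any increase in maternal motivation.

Surgery, anaesthesia, early disruption of nursing and infusion handling are shared by both groups, and you have stipulated that the rewards end up equally attractive. What saline does not cancel is the reach of the block. A microlitre of bupivacaine can spread beyond prelimbic cortex and silence passing fibres, including those serving infralimbic cortex, which may support maternal motivation. To erase the predicted preference, this would have to weaken pup attraction about as much as cocaine attraction. With concentration highest around verified prelimbic tips, some attenuation in ventral placements is more plausible than that.

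The groups also differ in how their state changes over the hour, since bupivacaine wears off. It should be acting by five minutes and is relatively long-lasting, with a rough expectation of several tens of minutes to an hour or so in brain. Late recovery would dilute the total difference, but the block would have to fade very early to conceal it, and recovery should restore balance rather than reverse the preference. Recording times in 10 or 15 minute bins will show this.

Expect saline dams to average about equal times in the pup and cocaine compartments, although individuals may favour either. Bupivacaine dams should spend less time in the cocaine compartment than controls and clearly more in the pup compartment than the cocaine one. Their pup time will probably exceed that of controls, with some freed time going to any neutral area. The separation should be clearest early and may narrow towards the end.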